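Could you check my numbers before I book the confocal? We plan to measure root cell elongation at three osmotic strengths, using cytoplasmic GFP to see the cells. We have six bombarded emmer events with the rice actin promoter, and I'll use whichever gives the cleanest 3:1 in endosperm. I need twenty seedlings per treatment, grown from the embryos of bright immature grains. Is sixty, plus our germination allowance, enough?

Your count is made in endosperm, but every replicate has to be a glowing root. Whenever one tissue vouches for another, the tally holds only if both use the gene, and inheriting it doesn't guarantee that.

In bombarded emmer, the disagreement mostly runs against you: the endosperm shines and the seedling stays dark, even with this constitutive promoter. Silencing of complex inserts or the endosperm's different gene dosage may be responsible, but neither is proven. On average, expect nine expressing seedlings per ten bright grains, which would suggest 67 before your germination allowance. However, many events lose almost none and a few lose all, and a clean 3:1 doesn't tell you which kind you have. You could arrive at the microscope with nothing to image.

Measure the agreement in each event before booking. Isolate embryos 20–25 days after anthesis from, say, thirty bright grains and some dark ones, keeping each matched to its endosperm. Germinate them for a few days, and record whether the endosperm, the root, both or neither fluoresce. If a grains are positive in both and b in endosperm only, you need 60 × (a+b)/a bright grains, plus the germination allowance. Thirty without a mismatch still permits a failure rate of about 10%, so keep some spares.

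Choose an event with good agreement, hold a second in reserve, and assign seedlings to treatments only once you have seen their roots fluoresce.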